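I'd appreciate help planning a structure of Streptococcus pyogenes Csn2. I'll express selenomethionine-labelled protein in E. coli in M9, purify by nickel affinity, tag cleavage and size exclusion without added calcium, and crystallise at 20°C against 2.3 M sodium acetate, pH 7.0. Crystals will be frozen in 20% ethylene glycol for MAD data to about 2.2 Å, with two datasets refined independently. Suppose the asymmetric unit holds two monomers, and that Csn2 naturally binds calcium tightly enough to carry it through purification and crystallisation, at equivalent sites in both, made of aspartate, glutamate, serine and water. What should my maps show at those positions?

My first question is whether selenomethionine could empty a site. The ligands are oxygens from aspartate, glutamate, serine and water, so none is being replaced. The label would have to shift the fold enough to weaken binding substantially, and selenomethionine is usually nearly isomorphous with methionine. I consider that unlikely.

Next I wonder about the 2.3 M sodium acetate, since acetate weakly complexes calcium and sodium can occupy carboxylate sites. That could strip a loose site, but you are supposing binding tight enough to survive crystallisation. It mainly affects identification, because sodium and calcium have similar distances to oxygen. Sodium has only ten electrons against calcium's eighteen, however, so a well-occupied site should be distinguishable at 2.2 Å.

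I therefore expect strong, compact positive peaks in the metal-omitted difference map at the equivalent sites in both monomers, reproduced in both datasets. Each should have six or seven oxygen neighbours at roughly 2.3 to 2.5 Å, although some waters may be poorly resolved. Calcium should refine near full occupancy with a B factor similar to its ligands, whereas water or sodium would leave positive residual density or an implausibly low B factor. Peak heights may differ somewhat with local mobility. At the selenium edge, calcium's anomalous signal is only roughly 0.5 to 0.6 electrons, so a weak or missing anomalous peak would not mean an empty site. A dataset near 1.9 Å wavelength would help confirm the element.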